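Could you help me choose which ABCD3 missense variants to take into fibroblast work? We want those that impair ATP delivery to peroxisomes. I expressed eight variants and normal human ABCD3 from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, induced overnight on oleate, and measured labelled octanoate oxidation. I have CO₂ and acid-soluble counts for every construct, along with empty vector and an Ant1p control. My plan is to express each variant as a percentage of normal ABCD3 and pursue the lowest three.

Repeat the measurements on ethanol-grown cells before you rank anything. Yeast turns oleate into oleoyl-CoA, a good ABCD3 substrate that apparently competes with ATP. Even normal ABCD3 can then resemble empty vector, so your ranking could mostly reflect noise. Washing does not cure this, and a working Ant1p control cannot show that the medium suits ABCD3.

1. Keep your constructs, since CTA1 is active without oleate. Preculture all strains for at least 24 hours in selective 0.5% glucose medium.
2. Grow them overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, and required supplements. Add no fatty acids or Tween 80, which is an oleate ester. The cells will retain enough β-oxidation capacity.
3. Wash and resuspend them at an OD600 of 1 in 9 g/L NaCl without glucose.
4. Dilute tenfold into saline containing 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Incubate in sealed vials for one hour at 28°C.
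5. Stop with perchloric acid and trap CO₂ overnight in NaOH. The rate is (labelled CO₂ + acid-soluble products) / (time × cell number).
6. Once normal ABCD3 clearly exceeds ethanol-grown empty vector, score each variant as 100 × (variant rate − vector rate) / (normal rate − vector rate).
7. Octanoate activation also needs CoA, so compare your shortlist with normal ABCD3 using a peroxisomal ATeam ATP sensor in MES with 2% glucose. Correct for background, then subtract the nonbinding sensor's 527/475 nm ratio from the active sensor's ratio. Verify comparable cytosolic ATP with a cytosolic sensor.

Finish that confirmation before starting fibroblasts, because the case for ATP transport by ABCD3 rests on oxidation alone. Competition is also only inferred from intact cells. You can check it by adding oleate to parallel cultures, which should shrink normal ABCD3's gain over vector.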